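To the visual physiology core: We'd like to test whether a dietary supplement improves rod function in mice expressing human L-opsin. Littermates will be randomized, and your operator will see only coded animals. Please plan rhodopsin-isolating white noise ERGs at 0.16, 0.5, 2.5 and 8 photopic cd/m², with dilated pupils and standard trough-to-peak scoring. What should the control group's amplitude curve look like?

Bias is the usual concern with supplements, and your randomization and coding take care of it. Our question is whether all four points belong on one curve. Joining measurements implies that one quantity is changing in size, yet a scoring routine will go on supplying believable values after the original signal has given way to something else.

Your controls should show a normal rod waveform that shrinks between 0.16 and 0.5 cd/m². Around 2.5, repeats may agree poorly. At 8, the score may climb again, and any increase there in treated mice could be mistaken for better preservation of the ordinary rod response.

In this strain, from roughly 2.5 to 10 cd/m², the rhodopsin impulse response can look like a mirror image of the cone response, and be almost as big. It rises near 15 ms and dips near 40 ms, and standard scoring takes that dip for the rod trough. This alone wouldn't prove a calibration fault, though its origin remains open. Experience elsewhere is mixed, so it needs checking in your animals.

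Please book duplicate rhodopsin and L-opsin runs at every level, with a steady-background run for noise. Before scoring, we'll sort the traces that exceed noise by their signed correlation with the dimmest rod response and the negated cone response. Your rod amplitude and latency curves will contain only normally shaped responses, and any inverted ones will come in a separate figure.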